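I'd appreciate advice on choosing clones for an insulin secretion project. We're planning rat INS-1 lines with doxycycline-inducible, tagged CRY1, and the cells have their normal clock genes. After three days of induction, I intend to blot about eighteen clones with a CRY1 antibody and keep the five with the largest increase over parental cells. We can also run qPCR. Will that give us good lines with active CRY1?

Don't cut to five on that blot alone. With stable expression of tagged CRY1, a line can repress its targets while its total CRY1 sits below the parent's. Nobody has established whether this carries over to inducible systems, so test your ranking before relying on it.

Give several independent transgenic clones and several empty-vector clones the same doxycycline treatment, in the same culture format, and harvest them together. Blot equal protein and look for a tagged band running above native CRY1. Quantify each band and the total against actin, since a fading native band could mask the added protein. From matched wells, measure mRNA of the direct target Dbp.

If Dbp goes down only in clones with extra CRY1, your ranking is usable. If the empty-vector clones vary just as much as the others, try pools. If Dbp repeatedly goes down without a protein increase, abandon the ranking. Begin instead with every clone showing any tagged band, and take the five with the most repeatable repression into your secretion assays.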